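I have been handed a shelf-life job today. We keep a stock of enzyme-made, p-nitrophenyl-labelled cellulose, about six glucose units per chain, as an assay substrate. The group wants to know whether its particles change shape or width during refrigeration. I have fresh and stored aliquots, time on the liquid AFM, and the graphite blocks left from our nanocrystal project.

My images will arise from particles settling on a surface, which may reorganise or select them. On graphite, this material tends to look round and soft and track badly, despite a believable height. I could mistake that for ageing.

I will therefore put both aliquots on freshly cleaved mica, where it appears as rigid sheets. I will dry 60 µL at 4 mg/mL on 1 cm² for 16 hours, rinse, and image gently in acetate buffer. Drying's effect is unknown, so my conclusions will cover only mica-bound, dried and rehydrated particles.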